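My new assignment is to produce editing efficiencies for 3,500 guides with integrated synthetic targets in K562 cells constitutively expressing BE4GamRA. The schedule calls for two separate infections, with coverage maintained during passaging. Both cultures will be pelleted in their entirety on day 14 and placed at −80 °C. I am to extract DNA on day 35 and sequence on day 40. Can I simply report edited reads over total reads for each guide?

The cells stop growing on day 14, when they go into the freezer. That is the biological age of my samples, whatever date appears on the sequencing run.

Five weeks would matter if the cells spent them in culture. In human leukemia cells that constitutively express a cytosine base editor, average editing and replicate agreement fall from about three weeks after library infection, even with coverage maintained. Editor toxicity might explain that, or subclones with little editor expression might expand for other reasons. Both explanations require living cultures in which some cells outgrow or outlast others. A frozen pellet has no such competition, so the DNA I extract on day 35 represents the population present on day 14, well within the stable period.

The ordinary endpoint workflow is therefore right.

1. I will extract genomic DNA from each replicate and carry enough into PCR to represent the library.
2. I will amplify the cassettes containing the guides and targets, index the replicates separately, and sequence them.
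3. I will assign reads to guides and apply the usual depth filter, removing guides with fewer than 100 reads in either sample.
4. For each remaining guide, I will count total reads and reads with C-to-T conversion at target positions 4–8.
5. I will calculate the editing fractions in each replicate and report their correlation, as for any duplicate screen.
6. I will add the two replicates' counts and divide edited reads by total reads to get one value per guide.

I am keeping the day 35 extraction and the day 40 sequencing slot, and I will report those ratios as day 14 editing efficiencies.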